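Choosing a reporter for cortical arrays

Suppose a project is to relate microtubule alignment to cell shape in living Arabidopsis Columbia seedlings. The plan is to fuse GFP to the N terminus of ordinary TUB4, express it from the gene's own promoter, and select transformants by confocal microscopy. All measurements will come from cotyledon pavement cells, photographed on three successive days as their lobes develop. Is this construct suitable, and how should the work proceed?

A fluorescent tubulin reveals a microtubule only when it is built into the polymer, and the same fusion can be incorporated well in one tissue and poorly in another. Wild-type GFP-TUB4 under its own promoter labels cortical microtubules in Arabidopsis shoots but remains cytosolic in roots. Live root work with this reporter therefore calls for the T166A version, in which alanine replaces Thr166.

Cotyledon pavement cells belong to the shoot, where the ordinary fusion works. T166A labels shoots more strongly, but there is no need to alter the protein for this project. Proceed as follows.

1. Clone full-length wild-type TUB4 cDNA into pGWB6 to give an N-terminal GFP fusion. Replace the vector's 35S promoter with the 1535 bp upstream of the TUB4 start codon, since 35S-driven GFP-TUB4 can suppress seedling growth and survival.
2. Verify the construct by sequencing, transform Columbia, and recover several independent lines.
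3. Screen the pavement cells themselves, at the ages to be measured. Keep lines with distinct filaments beneath the outer cell face. A line with hardly any fluorescence is likely to have an expression problem and can be set aside.
4. Grow the chosen lines beside untransformed seedlings, and compare cotyledon size and cell shape. If the project later includes microtubule growth or shrinkage rates, validate those against an independent marker.
5. Collect shallow z-stacks through the outer cortex with low laser power and constant settings. Return to the same cells each day, trace their outlines, and measure filament alignment relative to the developing lobes.

Diffuse fluorescence in the roots of these seedlings is expected and is no reason to discard a line, because a reporter is judged in the tissue that supplies the data. Build the wild-type fusion as planned and select it on its cotyledon images.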